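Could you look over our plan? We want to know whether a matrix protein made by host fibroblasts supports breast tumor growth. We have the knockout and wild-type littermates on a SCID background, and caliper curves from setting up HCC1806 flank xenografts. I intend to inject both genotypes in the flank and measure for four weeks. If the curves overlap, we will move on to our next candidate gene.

Add mammary fat pad groups before dropping any gene. With one breast line, a stromal gene's effect can appear only in the fat pad, while strain differences appear only subcutaneously. Neither site reveals everything. The evidence is narrow, so pilot both with HCC1806.

Randomize age-matched females of each genotype between sites, using the same cell preparation and dose. Model log volume against genotype, site, time and their interactions, with mouse as a random effect. Test genotype by site, and report each site's knockout-to-control ratio with its confidence interval. Overlapping flank curves speak only for the flank.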